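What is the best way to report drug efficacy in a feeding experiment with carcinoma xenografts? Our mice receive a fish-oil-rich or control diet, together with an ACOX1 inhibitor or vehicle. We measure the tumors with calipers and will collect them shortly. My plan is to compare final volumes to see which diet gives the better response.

Tumor volume includes fluid, necrosis and stroma, so ACOX1 inhibition on fish oil can remove cancer cells without reducing it. Make viable cancer your main readout, with size and weight secondary. Scan whole sections, including torn ones, and blindly measure pan-keratin-positive cells with intact nuclei outside necrosis. Divide their area by total tumor tissue area, including necrosis and stroma, then multiply by the tumor's weight after bisecting and draining. Test drug, diet and their interaction on the logged values. The bias is not well quantified, so compare this result with your volumes.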